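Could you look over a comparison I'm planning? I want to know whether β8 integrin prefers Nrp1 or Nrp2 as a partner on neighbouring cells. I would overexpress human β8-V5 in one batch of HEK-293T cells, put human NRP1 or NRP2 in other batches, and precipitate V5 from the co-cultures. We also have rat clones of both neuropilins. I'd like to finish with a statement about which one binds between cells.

The usual design pairs integrin-only cells with each kind of neighbour, and its flaw is that a blank gets read as an inability to bind across cells. Neighbouring NRP1 becomes detectable in these precipitates only when the β8 cells express Nrp1 as well, so you could dismiss it wrongly. I would set things up as follows.

1. Prepare cells with β8 alone, β8 plus rat Nrp1, and β8 plus rat Nrp2. Separately prepare human NRP1, human NRP2 and empty-vector neighbours.

2. After 24 hours, trypsinize and mix. Pair each human neuropilin with β8-only cells and with β8 cells carrying its rat orthologue. Allow 48 hours of co-culture.

3. Confirm that each antibody detects its human target but gives no band in lysate containing only the rat version.

4. Precipitate V5 from each bait population grown with empty-vector neighbours. A band warns that the antibody sees something else, possibly the rat protein.

5. For each pairing, lyse the populations apart, pool the lysates and precipitate. A band here, when step 4 is clean, shows that the proteins can associate after lysis.

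6. Normalize to recovered β8. Judge each neuropilin against its own controls, because intensities from different antibodies aren't directly comparable.

Will adding the rat protein definitely uncover an interaction? It won't necessarily. The Nrp1 behaviour is known only from blots without quantification, its cause is unsettled, and whether Nrp2 shares it is an open question that your paired mixes will test.

Decide separately for each neuropilin. A β8-only band absent from its controls means the ordinary design is enough. A control comparable to the supplemented co-culture means you shouldn't call it trans. With both co-cultures blank, write that no trans complex was detected under these conditions. With a band only in the supplemented co-culture and clean controls, report evidence for a trans complex that depends on that neuropilin in the integrin cells, adding that protein or plasmid transfer is not excluded.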